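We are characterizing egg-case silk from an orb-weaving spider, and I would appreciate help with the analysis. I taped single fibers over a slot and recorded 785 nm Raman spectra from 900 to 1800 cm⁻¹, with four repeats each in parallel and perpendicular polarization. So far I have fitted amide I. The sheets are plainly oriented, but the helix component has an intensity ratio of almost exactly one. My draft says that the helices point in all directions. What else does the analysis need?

Hold that sentence until you have fitted 1266, 1241 and 1416 cm⁻¹. Your helix component can contain both α- and 3₁-helices. When aligned, they polarize amide I almost equally in opposite directions, so a mixture can produce your ratio of one. Amide III balances at a different composition and can expose the hidden order.

1. Extend the fit to 1150–1750 cm⁻¹ and treat both polarizations simultaneously. Retain their relative intensities, and tie the positions, widths and shapes of the Gaussian–Lorentzian peaks.
2. Describe amide I with coil at 1640, helix at 1658, sheet at 1671, and turns at 1684 and 1698 cm⁻¹.
3. Give amide III roughly six peaks, including 1266 (helix) and 1241 cm⁻¹ (helix plus sheet). Include the helical 1416 cm⁻¹ peak and those beside it.
4. From each pair of heights, work out P = (I∥ − I⊥)/(I∥ + I⊥).
5. Get error bars from your repeats and around 15 restarts, moving initial positions and widths by ±5 cm⁻¹ and heights by 10%. See whether 1266 withstands different neighboring widths.
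6. Validate the fit. Coil should be unpolarized, and sheet bands should have similar absolute P, negative in amide I.

Your draft can say "consistent with random" only if all the helical bands sit near zero with small errors. If amide I stays flat while 1266 and 1416 are distinctly polarized, say that the helices are oriented and probably of both kinds. Don't argue from 1241 alone, since your oriented sheets will push it positive.

Should the new fit give positive amide I and negative amide III, α-helices dominate, assuming axial alignment. The reverse points to 3₁-helices. Leave other patterns unresolved.

Support for cancellation in real silks is still limited, so seek confirmation of orientation by polarized infrared near 1265 cm⁻¹, and of composition by solid-state ¹³C NMR. Trust signs above magnitudes, as these spectra cannot disentangle proportions from alignment. Mention also that two polarizations presume symmetry around the fiber and can overlook some tilts.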